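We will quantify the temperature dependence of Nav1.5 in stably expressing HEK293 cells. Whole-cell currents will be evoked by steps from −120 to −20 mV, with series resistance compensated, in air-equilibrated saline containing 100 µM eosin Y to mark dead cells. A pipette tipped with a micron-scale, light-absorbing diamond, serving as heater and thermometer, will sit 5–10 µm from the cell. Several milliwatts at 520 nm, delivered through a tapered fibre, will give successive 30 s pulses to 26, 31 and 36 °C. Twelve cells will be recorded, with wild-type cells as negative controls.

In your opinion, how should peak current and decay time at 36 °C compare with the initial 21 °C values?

Let's begin with heat alone. With rough Q10 values of 1.3–1.5 for amplitude and 2–3 for gating, a true 15 °C rise would increase peak current about 1.5–1.8 times and speed decay three- to fivefold.

Now we follow the light. Some misses the diamond or scatters into the bath. Green light does little to the channel directly, but eosin Y absorbs almost maximally at 520 nm and efficiently makes singlet oxygen in aerated saline. At 100 µM, it absorbs roughly 2% of the light over just 10 µm, so even 10 µW of stray light produces several hundred billion excitations per second along that path. Singlet oxygen travels only a fraction of a micrometre, but the dye bathes the membrane, so exclusion from live cells offers no protection. Over 30 s pulses, we should expect oxidation of channels and lipids, reducing current and impairing inactivation. Because the temperatures ascend, the 36 °C recording gets both the strongest light and the most accumulated damage. Wild-type cells may reveal leak, but cannot report damage to Nav1.5.

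Then we follow the heat. The diamond reports its own temperature, and the rise falls roughly as radius over distance. For a radius near 1 µm, the cell receives only about 10–20% of it. A diamond reading of 36 °C would mean roughly 23–24 °C at the membrane, leaving little thermal effect to offset the damage.

As planned, we most likely get a smaller peak with slower or incomplete decay at the 36 °C setting, possibly with growing leak, and no recovery on cooling. We should omit eosin from the recording bath, calibrate temperature at the cell's position, and return to 21 °C between pulses to check reversibility. Illumination without the diamond would test for remaining light effects. We should then see larger, faster currents, scaled to the actual membrane warming.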